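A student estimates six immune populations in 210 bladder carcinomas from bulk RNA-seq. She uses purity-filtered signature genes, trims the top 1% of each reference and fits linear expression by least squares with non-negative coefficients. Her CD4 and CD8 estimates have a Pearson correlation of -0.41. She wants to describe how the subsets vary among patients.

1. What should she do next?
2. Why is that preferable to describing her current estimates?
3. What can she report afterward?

Answer 1. She should remove the union of each tumor's most expressed remaining signature gene from all tumors and the reference, then refit. She repeats this, finding the new top genes each round, until r exceeds -0.3. This comes before interpreting or merging the subsets.

Answer 2. A residual ten times larger costs a hundred times more, so the fit bends toward extreme genes. With two similar references, it does so by inflating one coefficient and shrinking the other. The result resembles mutual exclusion of cells. Trimming references leaves this possibility open, since a gene can be ordinary in purified cells and enormous in a carcinoma.

Answer 3. She can report the refitted relative abundances across these tumors, the genes removed and both correlations, after confirming that losses were small and discriminating markers survived. The last correlation was chosen by a heuristic rule and is neither a discovery nor validation. Any gain in accuracy needs checking by subset staining. If pruning fails or consumes the markers, she reports total T cells.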